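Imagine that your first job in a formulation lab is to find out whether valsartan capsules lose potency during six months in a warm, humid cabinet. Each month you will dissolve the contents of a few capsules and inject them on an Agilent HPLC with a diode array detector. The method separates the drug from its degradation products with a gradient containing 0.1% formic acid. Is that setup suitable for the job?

The detector is what an experienced analyst looks at first here. A diode array measures how much light the drug absorbs while it is still in solution.

Why does that matter? Suppose you were measuring traces of sartans on an Agilent 6495 mass spectrometer with a Jet Stream source. I would then tell you to start with 1 mM ammonium fluoride, because on at least one of those machines most sartans give about ten times the protonated-molecule signal that they give with 0.1% formic acid. But that is a gain in electrospray response. Nothing is sprayed in your flow cell, where the signal depends on absorptivity, path length and concentration. Sharing a drug class and a manufacturer does not carry the effect across.

So you do the ordinary things. Prepare a fresh reference standard each month, confirm that the degradation peaks remain resolved, and multiply the standard concentration by the ratio of sample area to standard area. Correct for dilution, compare with the starting potency, and keep the formic acid gradient for all six months.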